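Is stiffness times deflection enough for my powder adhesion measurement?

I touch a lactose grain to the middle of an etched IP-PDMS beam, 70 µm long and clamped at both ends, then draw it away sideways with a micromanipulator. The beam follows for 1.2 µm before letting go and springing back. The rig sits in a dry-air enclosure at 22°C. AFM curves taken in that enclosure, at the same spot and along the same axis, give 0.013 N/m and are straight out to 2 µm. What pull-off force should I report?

Report F = kδ = 0.013 N/m × 1.2 µm, or about 16 nN.

Trouble arises when such beams are calibrated in air and then used in liquid, where they can be about six times softer. Yours is calibrated and used in the same dry enclosure, so the measured stiffness applies directly. Your straight force curves also cover the deflection you saw. There is no reason to adjust the answer with a beam model, since models lacking prestress can substantially underestimate stiffness. Just propagate your calibration and displacement uncertainties as usual.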